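Functions that share machinery are often lost together, even when an alteration passes its usual checks. HIV integrase mutants chosen for losing RNA binding may fold and catalyse normally, yet also lose the host protein INI1, which needs the same residues. Defective virus maturation is then credited to RNA, because nobody measured the other interaction.

A control vouches only for the function it tests.

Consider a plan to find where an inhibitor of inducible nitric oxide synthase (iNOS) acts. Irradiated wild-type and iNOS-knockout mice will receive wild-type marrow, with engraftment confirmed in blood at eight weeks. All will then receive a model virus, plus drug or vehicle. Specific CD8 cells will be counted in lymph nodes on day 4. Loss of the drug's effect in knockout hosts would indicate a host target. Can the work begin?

These hosts are presumed to lack just one thing, although a second loss could produce the same result. Engraftment, like integrase folding, offers reassurance about something else. The counterpart of INI1 binding is lymphocyte trapping: nodes short of precursors might respond poorly wherever the drug acts, falsely locating its target.

Limited evidence indicates that irradiated iNOS-deficient hosts can fail at trapping while intact knockouts succeed, turning an apparent gain in expansion into a loss. The plan therefore needs uninfected controls for every host and treatment, together with unirradiated mice of both genotypes. Using a fixed set of nodes, first compare each group's infected-to-uninfected ratio of total and bystander cells. Interpret the drug comparison only if the knockout hosts swell as the controls do.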